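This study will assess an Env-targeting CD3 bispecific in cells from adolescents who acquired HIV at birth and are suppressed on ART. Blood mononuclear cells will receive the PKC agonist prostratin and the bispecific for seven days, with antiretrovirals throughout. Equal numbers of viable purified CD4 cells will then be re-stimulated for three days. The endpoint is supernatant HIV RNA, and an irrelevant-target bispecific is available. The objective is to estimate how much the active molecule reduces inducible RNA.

Every participant will contribute replicate cultures to four arms: vehicle (V), prostratin (A), prostratin with control bispecific (C), and prostratin with an equal concentration of active bispecific (T). Prostratin alone may weaken the second response. If so, T/V would overstate the benefit, while T/C could miss real activity.

We will first calculate each participant's A/V. Before T is unblinded, anyone whose A replicates fall below V on a prespecified rank test will be flagged. Evidence for this suppression is sparse, and a pilot in other people cannot identify who is affected.

We will next check that C/A is near one and that C leaves room for a decline above the quantification limit. The effect estimate will be 100 × (1 − T/C), using medians, accompanied by a rank test.

Results will appear overall and by flag, with nobody excluded. Null findings in flagged participants will be labeled inconclusive about killing. Recruitment will allow for them, because the mean log reduction roughly halves if half the participants cannot show an effect.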